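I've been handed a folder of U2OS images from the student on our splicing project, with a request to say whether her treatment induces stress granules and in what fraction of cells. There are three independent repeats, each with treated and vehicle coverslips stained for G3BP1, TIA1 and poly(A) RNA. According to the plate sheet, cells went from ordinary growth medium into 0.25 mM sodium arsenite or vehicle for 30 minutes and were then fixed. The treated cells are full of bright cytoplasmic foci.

Can I take these three stains at face value? They become misleading when cells have had something that disturbs transcription, splicing or mRNA export. Madrasin, for instance, produces puncta with all three signals but without eIF3b, eIF4B or RPS6. Splicing inhibitors can also suppress real granules, which nobody sees until a stressor is added.

The plate sheet settles it. The only treatment here is a short arsenite pulse, the standard way to make canonical stress granules and the very positive control I would use for doubtful puncta. There was no pretreatment whose suppressive effect could be hidden. She is asking about induction, so a nearly empty vehicle control is the right baseline.

I'll do the ordinary count. I'll mask the file names, fix one size and intensity threshold for all images, and score cells with cytoplasmic foci in which the markers coincide. Then I'll calculate the percentage of positive cells per repeat and compare arsenite with vehicle, treating the repeat as the unit. I'll report the foci as stress granules.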